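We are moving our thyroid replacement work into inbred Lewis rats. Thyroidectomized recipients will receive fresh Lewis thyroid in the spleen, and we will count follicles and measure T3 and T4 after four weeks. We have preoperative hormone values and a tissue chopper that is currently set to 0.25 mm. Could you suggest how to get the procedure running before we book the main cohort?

Settle fragment size before accepting that chopper setting. In mouse spleen, very fine thyroid fragments tend to vanish, while those of 0.5–0.7 mm persist. Circulation returns in roughly two days, so preserving follicles probably counts for more than shortening the path for oxygen. Reports from different labs are mixed, and rats need their own check.

1. Establish the largest piece you can deliver without troublesome bleeding. Begin with the mouse choice of 0.7 mm through a 20G needle. The tissue compresses, so the slightly narrower bore is no reason to cut further.
2. Compare 0.25 mm, 0.5 mm, and your largest safe size, giving every rat the same total mass.
3. Keep the carrier and, where possible, the needle constant. Otherwise you cannot separate size effects from injection injury.
4. At four weeks, measure hormones and count follicles every 50–75 µm through the spleen. Inspect the centers of large grafts for necrosis, since rats may restore perfusion at a different pace.

Take forward the largest safe size that gives healthy follicles containing colloid.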